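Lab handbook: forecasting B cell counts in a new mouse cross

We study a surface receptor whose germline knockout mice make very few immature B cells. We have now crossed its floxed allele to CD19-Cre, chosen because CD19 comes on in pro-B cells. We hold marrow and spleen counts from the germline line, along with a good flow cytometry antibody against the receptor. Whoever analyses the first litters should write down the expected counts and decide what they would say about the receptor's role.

1. Find the stage at which the receptor protein disappears, and base the forecast on that. An active CD19 promoter only starts the process. Cre must accumulate, both alleles must be cut, and existing receptor must decay. Stain pro-B, pre-B, immature and mature cells in a pilot. From the fluorescence intensities at each stage, calculate (deleted − background) / (stage-matched control − background), which gives the fraction remaining.

2. Score excision in the same populations, since some cells escape. A reporter within the floxed allele is best because it marks deletion at the gene itself. Without one, genotype sorted cells.

3. Forecast a germline-like shortage only if most cells lose the protein before the step that needs it. If they pass that step still carrying receptor, counts may well be normal. Thymic iNKT cells illustrate this, as they need Il2rb yet develop normally when PLZF-Cre deletes it.

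4. Compare deleted and undeleted cells within each animal. A deleted share that shrinks with maturation suggests that escapees are filling the compartment. A growing share suggests that excision is continuing and is tolerated.

5. Stain a downstream target and, if possible, measure signalling after adding ligand to test whether leftover receptor works. Count cells separately, because a target can drop sharply without any cells being lost.

6. Run germline knockouts alongside to show the effect of absence from the outset. Use them before secondary disease develops, check other lineages, and record absolute numbers, since a shrinking subset can rise in percentage. An earlier driver is an alternative, but needs its own validation.

7. Check timing in any overexpression line too, because a receptor supplied prematurely can itself disturb development.

8. Report normal counts as tolerance of the loss you measured. Leftover receptor may be signalling, or the requirement may have passed. The germline defect alone does not prove a role within B cells.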